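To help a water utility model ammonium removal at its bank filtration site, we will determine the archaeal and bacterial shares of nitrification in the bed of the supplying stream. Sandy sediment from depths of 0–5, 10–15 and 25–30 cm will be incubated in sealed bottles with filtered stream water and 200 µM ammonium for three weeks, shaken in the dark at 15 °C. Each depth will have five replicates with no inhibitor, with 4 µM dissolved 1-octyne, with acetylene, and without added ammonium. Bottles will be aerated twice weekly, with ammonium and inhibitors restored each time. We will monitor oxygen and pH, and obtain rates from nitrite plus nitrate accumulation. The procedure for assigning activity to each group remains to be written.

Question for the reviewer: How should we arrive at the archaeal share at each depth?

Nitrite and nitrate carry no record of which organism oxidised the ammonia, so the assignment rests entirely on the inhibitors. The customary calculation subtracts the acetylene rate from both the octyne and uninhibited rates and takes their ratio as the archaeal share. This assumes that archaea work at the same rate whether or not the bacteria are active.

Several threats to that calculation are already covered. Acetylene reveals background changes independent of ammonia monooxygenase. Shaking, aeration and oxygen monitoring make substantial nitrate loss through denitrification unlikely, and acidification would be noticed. Early slopes would also limit any advantage archaea gain from losing their competitors.

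None of these bottles, however, shows that octyne has switched the bacteria off. The ratio equals the archaeal share plus whatever part of the bacterial share survives, so we have one measurement and two unknowns. Sediment could sorb the inhibitor or harbour less sensitive bacteria, and both may change with depth. There is thus a risk that an apparent archaeal gradient merely traces how well octyne works.

The three weeks give us a way to check, because bacteria that keep oxidising ammonia should multiply. Measure bacterial and archaeal amoA by qPCR before and after incubation in all treatments. If bacterial copies rise under octyne while product accumulates, the simple ratio cannot be called archaeal.

I recommend deriving the shares from a joint fit of growth and nitrite plus nitrate at each depth, estimating the degree of bacterial inhibition from the data. Until that is established, the utility should receive the ratio as octyne-resistant nitrification, which sets only a ceiling on the archaeal share.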